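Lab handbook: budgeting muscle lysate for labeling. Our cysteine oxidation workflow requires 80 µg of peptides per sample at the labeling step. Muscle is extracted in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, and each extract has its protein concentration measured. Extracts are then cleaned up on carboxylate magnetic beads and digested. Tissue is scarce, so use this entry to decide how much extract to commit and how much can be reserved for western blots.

Commit 200 µg of protein per sample and keep it at pH 6.0. Ethanol-driven bead capture (SP3) should collect about nine tenths or more. Allow for an overall peptide yield near half, which gives around 100 µg.

Add no extra allowance for the acidic buffer. Arguments from like charges or native solubility suggest that most protein will escape, and would have you spend several times the tissue needed. They probably fail because ethanol aggregates denatured protein onto the beads.

1. Include 100 mM N-ethylmaleimide at lysis, except in total-thiol controls. It blocks free thiols without appreciably reducing peptide yield.
2. Shear the DNA so that it cannot hinder capture, then hold at 55 °C for 30 minutes to promote denaturation and blocking.
3. Bring 200 µg to 200 µl with lysis buffer, add 40 µl of 50 µg/µl beads, and mix for five minutes. Do not neutralize, because binding is already efficient and mild acidity limits artificial oxidation.
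4. Drive capture with 400 µl of absolute ethanol and five minutes of shaking. Separate magnetically for two minutes, retaining the supernatant so that loss can be measured.
5. Give two 80% ethanol washes to clear detergent and excess reagent.
6. Digest the bound protein in 50 mM HEPES, pH 7.7, with trypsin and Lys-C at 1:100 each by mass. The pair misses fewer cleavages than trypsin alone. Pool with a second elution to recover residual peptides.
7. Calculate the fraction unbound as supernatant concentration times volume over input mass. Use matrix-matched standards, because detergent and ethanol can distort the assay. If it far exceeds 10–20%, inspect background, ethanol fraction, bead amount and shearing before suspecting pH.
8. Measure peptides separately, since washing, digestion and elution also cost material. Update the budget using required input = peptide target ÷ overall fractional yield.

These planning figures rest on few sample types, so process one spare extract before allocating the rest.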